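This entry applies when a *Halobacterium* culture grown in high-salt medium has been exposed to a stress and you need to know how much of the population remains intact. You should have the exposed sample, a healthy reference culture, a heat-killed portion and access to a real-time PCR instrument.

1. Resuspend cells in 2 M NaCl, 25 mM KCl and 15% sucrose. Full brine weakens propidium monoazide (PMA), while sucrose makes reduced salt tolerable.
2. Give them 5 mM EDTA for ten minutes. This disaggregates the S-layer while preserving live signal.
3. Incubate and illuminate portions with and without 50 µM PMA, which blocks dead-cell DNA.
4. Amplify about 580 bp. Killed controls should shift over ten cycles; omitting EDTA leaves roughly six, and short targets three.
5. Report 2^−(sample shift − live shift) as the intact fraction, since each cycle represents a halving.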